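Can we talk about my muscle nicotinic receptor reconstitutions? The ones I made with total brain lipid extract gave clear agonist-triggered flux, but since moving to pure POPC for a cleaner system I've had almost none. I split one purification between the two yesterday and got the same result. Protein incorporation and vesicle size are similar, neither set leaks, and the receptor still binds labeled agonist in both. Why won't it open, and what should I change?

Pure POPC leaves the muscle nicotinic receptor in a well-known uncoupled state, where agonist binds but no longer opens the gate. It needs cholesterol and anionic lipid to remain activatable. Brain extract supplies both, and your split prep shows that the protein itself is fine.

1. Switch to POPC, POPA and cholesterol at a 3:1:1 molar ratio, the standard defined mixture. PA supports the resting state better than PS does.
2. Mix the lipids in chloroform, dry thoroughly, and dissolve completely in cholate before adding receptor, so the cholesterol actually gets incorporated. Keep your protein-to-lipid ratio and detergent removal unchanged.
3. Run the new mixture beside POPC and brain lipid from one purification. Restored flux that is blocked by alpha-bungarotoxin confirms the fix.
4. If flux is still weak, raise cholesterol to 30 to 35 mol% and include the lipid mixture during purification. Failing that, blend brain extract back in to find the least you need.

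To check uncoupling directly, compare ethidium fluorescence before and after adding carbamylcholine. Coupled receptors desensitize and bind ethidium in the pore, increasing the signal, while uncoupled ones barely respond.

Keep agonist away until the flux measurement, and dialyze thoroughly if you elute with carbamylcholine, because desensitized receptors also look silent. Your POPC vesicles are worth keeping as a negative control.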